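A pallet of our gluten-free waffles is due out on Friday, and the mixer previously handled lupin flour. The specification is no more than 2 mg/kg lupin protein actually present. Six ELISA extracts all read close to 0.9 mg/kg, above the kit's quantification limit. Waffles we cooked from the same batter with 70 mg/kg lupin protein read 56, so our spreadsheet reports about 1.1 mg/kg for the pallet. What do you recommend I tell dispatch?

Hold the pallet until you have measured recovery in waffles containing about 2 mg/kg. The spreadsheet assumes that 80% recovery at 70 mg/kg also applies to traces. In baked food it can sink to around 40%, and your pallet fails below 0.9/2, or 45%. Six matching extracts cannot expose an error common to all six. This pattern rests on little evidence, so your own waffles must decide it for lupin.

Stir a diluted lupin premix into clean batter, aiming for 1, 2, 4 and 10 mg/kg, and cook a blank too. Weigh the cooked waffles and assign each level as protein added per finished kilogram. Run replicate extracts of these and the pallet together.

Keep a single factor only if recovery proves level across that range. Otherwise, find how far the pallet's reading lies between the two neighbouring reference readings, and go the same fraction of the way between their true contents. Stay within the references. Finally, make a fresh 2 mg/kg batch independently, and ship only if the pallet reads lower by more than the measurement uncertainty.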